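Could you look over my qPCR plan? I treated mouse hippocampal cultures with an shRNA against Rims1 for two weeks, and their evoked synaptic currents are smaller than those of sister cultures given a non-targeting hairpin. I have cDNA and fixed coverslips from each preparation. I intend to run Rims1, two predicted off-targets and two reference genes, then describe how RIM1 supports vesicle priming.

Your currents and cDNA come from neurons that have had two weeks to adjust to losing an active-zone protein. Its partners may have declined too. In fly motor neurons, Rbp RNAi can halve unc-13 mRNA and deplete the protein almost as much as direct knockdown. Your plate would miss such a change. Whether it happens in your cultures needs testing.

Make Unc13a, Rims2, Rimbp2, Cacna1a and Cacna1b primary readouts alongside Rims1. Start with Unc13a, whose loss would also impair priming.

Compute E^(control Ct − knockdown Ct) for every gene, with E the per-cycle amplification factor, and normalize to the geometric mean of the same values for your stable references. Use enough independent preparations to resolve a 30–50% reduction, and regard a partner as spared only when its confidence interval rules out meaningful loss. Stain the coverslips to check any reduction at synapses.

If Munc13-1 is down, describe a combined perturbation, repeat with a non-overlapping shRNA, and restore Munc13-1 before assigning the priming defect directly to RIM1.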